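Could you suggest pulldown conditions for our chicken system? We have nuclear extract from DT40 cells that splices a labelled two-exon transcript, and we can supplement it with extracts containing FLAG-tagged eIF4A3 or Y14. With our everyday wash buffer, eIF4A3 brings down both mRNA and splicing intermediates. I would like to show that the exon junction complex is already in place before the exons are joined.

Repeat the pulldown with both baits in 1% Empigen BB, without crosslinking. Your present bands could reflect eIF4A3 attached loosely to spliceosomes, which Empigen removes. Once MAGOH–Y14 has locked eIF4A3 onto RNA, the assembly withstands this detergent, so even the indirectly bound Y14 retrieves the transcript.

Make a 3′ splice-site mutant to block ligation, plus a version with a first exon of about 15 nucleotides, which lacks the deposition site. Splice these and your normal transcript for two hours with bait already present, including tag-only reactions. Immunoprecipitate half of each in mild buffer and half with Empigen added to binding and all washes. Digest with proteinase K, extract, and run beside 12% of input. Divide each background-subtracted band by its input band and multiply by 0.12.

Your claim holds if both baits retain the stalled full-exon RNA in Empigen, while the stalled short-exon RNA appears only with eIF4A3 in mild buffer. This behaviour is known from human extracts, so use your normal spliced mRNA to check how much chicken complex survives.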